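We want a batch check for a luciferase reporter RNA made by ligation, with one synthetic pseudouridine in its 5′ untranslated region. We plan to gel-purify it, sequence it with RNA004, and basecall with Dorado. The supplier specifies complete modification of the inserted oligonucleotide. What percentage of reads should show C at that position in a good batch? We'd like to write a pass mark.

There may be no useful percentage. You would be certifying a product by how often a reader stumbles over it, and that frequency depends on the reader. An improved one can make a perfect product appear blank.

Here the stumble is pseudouridine being called C. RNA004 basecalling largely eliminates this RNA002 behaviour, so complete modification can give just a few percent C, and you could discard good batches. Your particular sequence might miscall more strongly. The evidence spans few contexts and labs disagree, so check yours directly.

Base the pass mark on Dorado's modification calls, with no minimum mismatch and no C reads added. Make an unmodified in vitro transcript of the reporter and analyse it with identical settings. Calculate the modified fraction from at least 20 classified, reference-matching reads, preferably hundreds, then subtract the unmodified transcript's rate at that 9-mer. A good batch should score high, but set the limit from a fully modified standard, independently verified by mass spectrometry, for example. Don't assume that intermediate scores measure partial modification accurately, and recalibrate whenever the model changes.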